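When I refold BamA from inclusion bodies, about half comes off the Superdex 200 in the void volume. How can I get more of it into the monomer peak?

The likeliest cause is aggregation during dilution, so refold at a lower protein concentration with plenty of detergent. Dissolve washed inclusion bodies in 8 M urea or 6 M guanidine, ultracentrifuge to remove seeds, and drip into at least ten to twenty volumes of rapidly stirred buffer, aiming for 0.1 to 0.2 mg/ml. I'd start with 50 mM Tris pH 8 and 0.5% LDAO, and leave it overnight or longer.

Next, suspect losses after refolding. Capture on anion exchange instead of spin concentrating heavily, and keep the column buffer comfortably above the CMC, for example 0.1% LDAO with 150 mM NaCl. If your construct retains the native cysteines, compare reducing and nonreducing gels, and add DTT during solubilisation if you see linked oligomers.

To tell these apart, inject some refold before concentrating, and run the void fraction boiled and unboiled on a cold, low-SDS gel. No heat shift suggests failed folding, whereas a shift suggests folded protein clumping afterwards. Check A260/A280 too, since nucleic acid and scattering can exaggerate the void peak.

If it persists, screen small refolds at 4 °C and room temperature, with and without 0.5 M arginine or 1 M residual urea. Half monomer is already a workable yield, and you can precipitate the void material, redissolve it in guanidine and refold it.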